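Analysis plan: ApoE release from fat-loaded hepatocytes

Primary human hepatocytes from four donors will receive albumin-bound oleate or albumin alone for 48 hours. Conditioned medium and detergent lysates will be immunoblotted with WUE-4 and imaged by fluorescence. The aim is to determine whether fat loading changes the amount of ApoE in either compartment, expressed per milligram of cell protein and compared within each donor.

All oleate-to-control ratios will use neuraminidase-digested signals. WUE-4 responds weakly to sialylated ApoE even after electrophoresis, so altered sialylation could otherwise pass for altered abundance.

Equal portions of every medium and lysate will receive broad-specificity neuraminidase or buffer for one hour at 37°C before SDS is added. Pairs will share a gel, with bands summed within the linear range. Digestion will count as complete when upper bands collapse and additional enzyme adds no signal. Because oleate's effect on sialylation is uncertain, digested-to-mock ratios will be reported for both groups.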